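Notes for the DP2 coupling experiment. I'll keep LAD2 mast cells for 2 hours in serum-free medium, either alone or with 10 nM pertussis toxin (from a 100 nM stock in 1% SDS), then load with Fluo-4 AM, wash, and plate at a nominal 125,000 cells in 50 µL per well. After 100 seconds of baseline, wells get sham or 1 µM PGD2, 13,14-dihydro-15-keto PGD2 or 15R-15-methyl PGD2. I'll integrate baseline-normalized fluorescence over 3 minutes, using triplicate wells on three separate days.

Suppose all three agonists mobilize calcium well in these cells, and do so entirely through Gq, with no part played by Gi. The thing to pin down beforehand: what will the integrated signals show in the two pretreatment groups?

My first thought is that pertussis toxin disables Gi and leaves Gq alone, so a purely Gq response should be the same in both groups. That holds only if the pretreatment leaves the cells otherwise healthy. I doubt the toxin itself would harm them much, since 10 nM is roughly 1 µg/mL, and two hours at that level is normally tolerated.

Then I look at what comes with it. Going from 100 nM to 10 nM is only a tenfold dilution, so the cells sit in 0.1% SDS, about 3.5 mM, while the comparison group gets none. That is a concentration used in lysis buffers, and roughly ten times what begins to damage cell membranes. There is no serum albumin to bind the detergent, and the exposure lasts two hours. I expect nearly all the cells to lyse, which later washing cannot undo.

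The nominal 125,000 cells would then be mostly lost or reduced to debris. Any remnants could neither retain Fluo-4 nor maintain a calcium gradient. Baseline normalization would not rescue this, and might disguise it by turning a very dim trace into an ordinary-looking flat line.

So I expect the medium-only cells to give clear integrated signals above sham with all three agonists, and the toxin group to give essentially sham-level, possibly noisy, signals with all three. It would look like complete Gi dependence even though the response runs entirely through Gq.

I would use a detergent-free toxin stock, give the controls the identical vehicle, and count viable cells after pretreatment. I would also inspect raw baseline fluorescence and confirm a response to ionomycin, with a known Gi-dependent response to show that the toxin worked. With those changes, the two groups should respond about equally.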